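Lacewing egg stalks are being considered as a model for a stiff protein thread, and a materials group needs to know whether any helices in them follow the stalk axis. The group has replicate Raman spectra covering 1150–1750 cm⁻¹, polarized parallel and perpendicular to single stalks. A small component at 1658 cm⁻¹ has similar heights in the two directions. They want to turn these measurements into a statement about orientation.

Begin with how a peak forms. Each structure contributes a total S = I∥ + I⊥ and a difference I∥ − I⊥ = SP, which defines its polarization P. Overlapping intensities add, so a band shared by α- and 3₁-helices has

P = fP(α) + (1 − f)P(3₁),

where f is the α share of that band's intensity. Inserting the calculated values for axial helices gives

P(amide I) ≈ 0.71f − 0.73(1 − f),

P(amide III) ≈ −0.53f + 0.89(1 − f).

The first expression vanishes near f = 0.5. Amide I therefore cannot distinguish a balanced, aligned mixture from disorder. The second is about +0.18 there and vanishes only near f = 0.63, whereas random orientation makes every band vanish together.

It follows that several bands must be measured. Fit both spectra with common peak positions, widths and shapes, preserving relative intensities, and evaluate P at 1266 and 1241 cm⁻¹ in amide III and at the helical 1416 cm⁻¹ band. Clearly nonzero values at 1266 and 1416 imply orientation, while 1241 also contains β-sheet signal. Only well-determined zeros throughout support randomness.

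Real alignment is imperfect, and these spectra cannot separate it from composition, so trust signs above magnitudes and do not solve for f.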